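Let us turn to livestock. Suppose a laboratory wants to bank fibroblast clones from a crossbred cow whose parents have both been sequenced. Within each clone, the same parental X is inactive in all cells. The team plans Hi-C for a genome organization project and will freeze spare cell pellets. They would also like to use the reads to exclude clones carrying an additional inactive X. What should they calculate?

They should calculate two ratios, and a lesson from mice tells us why. In hybrid mouse fibroblasts assayed by DNase Hi-C, contacts within chromosomes make the inactive X appear about 10–20% too plentiful. A normal culture then resembles one with an extra copy in up to one cell in five. Contacts between chromosomes give very nearly the right answer for those normal cells. In a cow, treat that skew as something to anticipate and test for.

Start with well-mapped, deduplicated pairs joining different chromosomes. Divide read ends on the inactive X by those on the active X. Then divide by the genome-wide ratio for the same two parents, checking that no unbalanced autosome distorts it. Now do it all again with every pair included. The second calculation costs no sequencing.

For any clone that looks high, extract DNA from a spare pellet and measure its allelic ratio. An excess seen only with all pairs points to the counting bias, and DNA settles any disagreement. The team should report the between-chromosome value and exclude a clone only when DNA and a karyotype support the gain.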